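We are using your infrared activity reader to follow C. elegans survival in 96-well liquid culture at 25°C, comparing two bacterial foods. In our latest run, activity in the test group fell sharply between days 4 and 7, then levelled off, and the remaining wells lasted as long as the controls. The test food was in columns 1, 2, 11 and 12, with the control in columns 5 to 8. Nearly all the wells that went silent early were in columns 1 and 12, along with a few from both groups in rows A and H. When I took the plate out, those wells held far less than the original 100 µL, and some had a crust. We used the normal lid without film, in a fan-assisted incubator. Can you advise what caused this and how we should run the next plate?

The early drop was almost certainly caused by evaporation. Outer wells dry fastest, especially with an unsealed lid in moving air, and the reader cannot distinguish drying from natural death. The test food looked worse because it occupied the outer columns. This run gives no good evidence that it shortens life, though you can provisionally compare columns 2 and 11 with the controls, using rows B to G.

Next time, fill all 36 perimeter wells with 200 µL of sterile water and use only the inner 60 for worms. Alternate or randomise the foods across these, at matched bacterial densities and worm numbers. Seal with an optically clear, gas-permeable film and check that it doesn't alter baseline readings. Between reads, keep the plate in a loosely closed box with wet towels, away from the fan. If it stays in the reader, add a water tray to the incubator, within the reader's humidity limit.

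Weigh the plate at the start and twice weekly, and inspect the inner wells. If they lose more than about 10% of their volume, top up with sterile water. Should drying persist, use an impermeable seal and open it briefly twice a week for air. Confirm silent wells under a microscope, and censor any dried ones at their last reliable reading.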